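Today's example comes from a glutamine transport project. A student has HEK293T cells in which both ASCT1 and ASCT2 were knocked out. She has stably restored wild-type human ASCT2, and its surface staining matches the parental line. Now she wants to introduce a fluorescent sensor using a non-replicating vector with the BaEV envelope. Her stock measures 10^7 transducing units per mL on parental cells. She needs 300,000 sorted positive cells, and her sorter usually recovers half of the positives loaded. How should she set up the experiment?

She should use the titre she has and transduce at an ordinary dose, such as an MOI of 3.

Let us see why that is safe. A titre measured on parental cells mostly reports entry through their best receptor, which for BaEV is ASCT2. Trouble comes when human ASCT1 is the only receptor left. It is listed as an alternative and gives convincing cell fusion, yet the effective vector titre can fall a thousandfold or more. With such cells, a modest margin is useless, and you must measure transduction on the actual clone or change envelope. Our student, however, has restored human ASCT2 to its normal level. Her cells offer the same route of entry as those used for the titre.

So we do the usual calculation. First, estimate the positive fraction. The ideal Poisson prediction is f = 1 − exp(−MOI), or about 95% at an MOI of 3. Real cultures often fall somewhat short, so let us budget for 75%.

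Second, work out how many cells must go through the sorter. Divide the required yield by the product of the positive fraction and the recovery. That gives 300,000/(0.75 × 0.5), or 800,000 cells.

Third, find the vector volume. If she treats 400,000 cells, she needs 1.2 million transducing units, which is 120 µL of her stock. The culture then needs to double only once before sorting, and it should comfortably do so during the three or four days she allows for expression.

Finally, she keeps an untreated well to set the gate, reads the positive fraction at the start of the sort, and collects her cells. This is a short, routine session. She has no reason to order a different envelope or run a special dose series, because the receptor that matters is present.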